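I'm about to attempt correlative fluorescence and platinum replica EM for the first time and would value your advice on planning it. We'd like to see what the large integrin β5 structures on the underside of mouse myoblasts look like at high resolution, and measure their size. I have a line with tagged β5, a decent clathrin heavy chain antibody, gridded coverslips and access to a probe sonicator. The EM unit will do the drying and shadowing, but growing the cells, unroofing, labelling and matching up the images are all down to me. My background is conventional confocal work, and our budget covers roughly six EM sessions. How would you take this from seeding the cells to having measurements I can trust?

Grow cells in 10% serum for 48 to 72 hours on gridded coverslips thinly coated with neutralized, fibrillar collagen I. In C2C12, this can give large β5 networks that take around ten days on vitronectin (5 µg/mL). Timing is uncertain, so pilot both coatings.

Perfect unroofing by fluorescence before booking EM. Sonicate with subsecond, lowest-power pulses in 70 mM KCl, 30 mM HEPES, 5 mM MgCl2 and 3 mM EGTA, pH 7.4, then immediately fix in 2% formaldehyde for 20 minutes.

Label clathrin without detergent, image both channels and map the grid. Postfix in 2% glutaraldehyde, never letting samples dry. Agree tannic acid, uranyl acetate and replica lifting with the unit.

Spend one session piloting, four on at least three independent cultures, and keep one spare. Register using clathrin pits, watching for mirrored images.

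Measure β5 extent by fluorescence and lattice area by EM separately, because most of each network may lack clathrin. Confirm networks on spare coverslips as stonin1-positive and paxillin-negative. Compare β5 areas with intact cells to detect unroofing losses.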